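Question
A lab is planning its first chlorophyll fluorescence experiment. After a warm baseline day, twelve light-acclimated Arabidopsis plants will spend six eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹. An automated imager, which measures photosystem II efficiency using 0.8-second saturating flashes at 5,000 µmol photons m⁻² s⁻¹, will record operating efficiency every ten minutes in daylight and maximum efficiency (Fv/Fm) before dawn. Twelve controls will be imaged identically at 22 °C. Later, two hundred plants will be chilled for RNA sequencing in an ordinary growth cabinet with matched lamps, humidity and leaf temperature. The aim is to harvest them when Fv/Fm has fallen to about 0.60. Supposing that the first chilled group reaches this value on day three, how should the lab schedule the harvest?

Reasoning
Day three transfers to the big experiment if both sets of plants experience the same stress. Lamps, humidity and leaf temperature are matched, so I can set aside the usual cabinet differences. Predawn readings allow a long dark relaxation, so rapidly reversible quenching should not distort the value either. What remains different is that only the first group is flashed all day.

Could that matter? There are 48 flashes daily, each delivering 4,000 µmol photons per square metre, or about 0.19 mol against 23 mol from the lamps. That is under one percent, so extra light dose alone is not a persuasive objection.

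But saturating flashes are considered harmless largely because warm leaves can drain the burst of electrons and repair damage. At 4 °C, carbon fixation and repair are both slow. I also know that photosystem I is vulnerable to chilling in light and to repeated intense pulses, and that it recovers very slowly. Each flash could push electrons into photosystem I while its acceptors are already reduced. Damage accumulated over nearly 150 flashes could then back up electron transport and hasten the fall in Fv/Fm. Strong background light may protect photosystem I by keeping it oxidized, so this is a risk and not an established effect.

Would the controls reveal it? They receive the same flashes, but at 22 °C, so they could stay perfectly healthy while flashes and cold together did harm. Nothing in the design shows how fast chilled plants decline without daytime flashing. The two hundred might reach 0.60 later, or acclimate and never reach it.

I cannot say how large the difference will be, but I am confident that day three is too poorly supported to fix the harvest. The lab should first chill a dozen plants in the actual cabinet for six days, measuring only predawn Fv/Fm with one flash daily. It should schedule the sequencing harvest for the day those plants reach about 0.60, and if they never do, revise the stress before committing the two hundred.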